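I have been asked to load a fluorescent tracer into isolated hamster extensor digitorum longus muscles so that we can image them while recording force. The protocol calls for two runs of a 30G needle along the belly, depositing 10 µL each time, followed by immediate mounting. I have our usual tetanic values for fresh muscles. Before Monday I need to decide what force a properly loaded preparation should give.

The needle's tiny cross-section tempts me to allow a few percent. But in rat EDL, two lengthwise passes alone cost about 30% of maximal specific force, and 20 µL of saline adds nothing detectable. I'll therefore pencil in 0.7 times our usual value.

That figure rests on thin evidence and may differ in hamsters. I'll pilot untreated, needle-only and vehicle muscles with equal handling times, then substitute my own vehicle-to-untreated ratio. I'll test at 100–200 Hz, since twitches can hide the damage. If we need more force, I'll try fewer or shorter passes before cutting volume.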